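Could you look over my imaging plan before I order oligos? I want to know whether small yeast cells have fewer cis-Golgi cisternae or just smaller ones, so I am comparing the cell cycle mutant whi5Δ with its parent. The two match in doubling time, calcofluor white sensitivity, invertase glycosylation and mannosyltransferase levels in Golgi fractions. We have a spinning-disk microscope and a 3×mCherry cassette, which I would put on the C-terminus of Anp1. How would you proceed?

Go ahead with Anp1-3×mCherry in both strains. Anp1 becomes a poor choice when a mutation impairs glycosylation or Golgi recycling, as in ecm9Δ. Such cells can grow well yet fail to tolerate the fusion, or hold so little enzyme in the Golgi that cisternae seem to vanish. Your doubling times alone would not exclude that, but your strains also match in glycosylation and Golgi enzyme content. You have no reason to look for a less established marker.

1. Design primers that insert the cassette in frame at the native ANP1 locus, removing the stop codon. This keeps expression under its own promoter.
2. Transform the parent and mutant on the same day with the same cassette preparation.
3. Verify both junctions and the full insert length by PCR, since tandem repeats can recombine. Keep two or three independent clones of each strain, and check that they grow like their untagged counterparts.
4. Grow the cultures to mid-log phase in the same low-fluorescence medium. Include untagged cells to establish the background.
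5. Acquire stacks through whole cells with identical settings, quickly enough that moving cisternae are not counted twice. Take a transmitted-light image for cell outlines.
6. Apply one segmentation procedure to all images with the strain names hidden. Record puncta number, intensity and apparent size, along with cell volume and bud stage. Treat diameters near the resolution limit cautiously.
7. Repeat with independent cultures on separate days, and use the cultures as your replicates. Compare similar bud stages, reporting counts both per cell and per unit volume.
8. If the strains differ, put WHI5 back and check that the difference disappears.

Fewer puncta per cell with an unchanged number per unit volume would suggest that cisterna number simply scales with cell size.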